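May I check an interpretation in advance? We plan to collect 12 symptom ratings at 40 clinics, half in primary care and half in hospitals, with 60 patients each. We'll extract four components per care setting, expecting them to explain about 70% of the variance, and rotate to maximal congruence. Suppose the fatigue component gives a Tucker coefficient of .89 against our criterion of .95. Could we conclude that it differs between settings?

Your coefficient would compare two solutions that were each free to follow their own data. Whenever that is allowed, each follows some random variation too, and agreement falls short of perfect even if the truth is the same. Turning the axes toward one another can't undo what has been fitted.

The primary care and hospital loadings will thus tend to look less alike than they are. You could end up developing two fatigue scores where one would serve.

So no, .89 would be weak evidence of a difference. In designs like yours, whether exactly shared components reach .95 after that rotation is roughly a coin toss. Nor would it prove them the same.

Ask instead how much fit you sacrifice by insisting on equality. Standardize within clinics and analyse them all in a simultaneous component model, holding four, three, two, one and then no components identical across settings. Find the most you can hold identical before explained variance drops sharply, and confirm it from several starts. Rotate common and specific loadings separately, and see which set contains fatigue.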